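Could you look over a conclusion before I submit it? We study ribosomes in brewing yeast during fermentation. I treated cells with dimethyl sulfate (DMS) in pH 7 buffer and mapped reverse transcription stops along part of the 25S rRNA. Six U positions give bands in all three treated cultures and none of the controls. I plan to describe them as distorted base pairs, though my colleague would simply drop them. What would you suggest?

Keep all six in your reported profile, but hold the distortion claim. Yeast rRNA contains pseudouridines, which read as U and may be more DMS-reactive. Experience with this is inconsistent across labs, so verify it directly.

Compare your positions with the yeast modification map. Next, react RNA that has had no DMS with the carbodiimide CMCT, reverse the ordinary G and U adducts in carbonate at pH 10.4, and map stops against a CMCT-free sample. Sites positive in both assays are probably accessible pseudouridines. If you submit first, call them possible pseudouridines and acknowledge that local structure could also explain them.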